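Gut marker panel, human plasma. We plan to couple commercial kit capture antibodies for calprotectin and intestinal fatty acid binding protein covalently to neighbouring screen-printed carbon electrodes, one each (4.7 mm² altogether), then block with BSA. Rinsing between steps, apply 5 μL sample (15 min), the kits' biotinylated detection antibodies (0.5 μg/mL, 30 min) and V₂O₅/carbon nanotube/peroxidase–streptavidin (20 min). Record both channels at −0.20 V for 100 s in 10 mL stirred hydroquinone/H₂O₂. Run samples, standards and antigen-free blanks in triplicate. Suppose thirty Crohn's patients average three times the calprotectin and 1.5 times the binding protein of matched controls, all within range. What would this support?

Your two channels share a label and a solution, so I first considered whether the large calprotectin rise could produce the smaller one. Benzoquinone made at one electrode can be reduced at its neighbour, but stirring sweeps escaping product into 10 mL. As a rough estimate, product equivalent to a microampere for 100 seconds gives only 50 nM in that volume, against tens of micromolar at the generating surface. With similar control signals on both channels, about a third of the calprotectin signal would have to cross over to create a 1.5-fold rise. That is unlikely, and covalent attachment also keeps the capture antibodies from migrating.

The label does more than carry peroxidase, since V₂O₅ catalyses peroxide reactions and nanotubes adsorb to proteins. Extra catalysis by specifically bound label is simply amplification, shared by the standards. Nonspecific sticking is limited by BSA and rinsing, and sticking to the sensor itself appears in your blanks. Plasma biotin, ascorbate and urate are washed away before they could affect labelling or reading.

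The collection tube also acts on this material. EDTA binds the calcium that governs calprotectin assembly, and neutrophils can release calprotectin while blood waits. To manufacture a threefold difference, however, tubes or processing would have to differ substantially between groups, and nothing you describe suggests that.

I would take the result as supporting higher average plasma concentrations of both proteins in your Crohn's group. The threefold calprotectin rise is consistent with neutrophil-driven inflammation, and the 1.5-fold binding protein rise with increased enterocyte injury, mainly in the small intestine. It also supports the dual sensor's ability to detect these group differences, although diagnostic accuracy for individuals and specificity for Crohn's remain separate questions.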